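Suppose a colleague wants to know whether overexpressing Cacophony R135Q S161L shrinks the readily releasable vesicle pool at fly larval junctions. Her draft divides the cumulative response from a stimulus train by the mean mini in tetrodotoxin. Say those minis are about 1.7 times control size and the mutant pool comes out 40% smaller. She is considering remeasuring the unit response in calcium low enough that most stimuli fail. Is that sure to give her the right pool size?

No. It is a workable check with no proof that it improves the estimate, and it needs quanta that stand clear of noise.

She should still try it, because her whole deficit could come from the denominator. Minis in this genotype can stay enlarged after tetrodotoxin removes giant events, perhaps because they contain several vesicles. If single quanta are unchanged, her divisor alone shrinks the apparent pool by about 40%. Truly larger quanta also remain possible.

She should record a few mutants and controls without tetrodotoxin in 0.14 mM calcium, going to 0.1 mM if multiquantal responses persist, and read quantal size from the first amplitude peak above the failures. A blurred peak calls for about 80% failures and 100 successes. The count ln(trials/failures) applies only at that calcium and cannot supply the pool size.

If the peak matches the large minis, her divisor stands. If it is normal and below their mean, she should try recalculating the pool with it. If none resolves, she should report cumulative responses and drop the claim about vesicle numbers.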